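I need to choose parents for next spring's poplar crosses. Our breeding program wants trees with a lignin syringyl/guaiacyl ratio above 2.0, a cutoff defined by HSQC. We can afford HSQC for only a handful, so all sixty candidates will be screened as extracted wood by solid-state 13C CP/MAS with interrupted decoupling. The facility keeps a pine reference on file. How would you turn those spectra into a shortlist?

Your cutoff only works if the screen reads on the HSQC scale. With the pine reference subtracted, a tree at 2.0 would be expected to read near 1, and you would discard good parents. Lowering the cutoff won't rescue the selection, because subtraction also bunches the values and cannot order close candidates.

Build a peak model instead, with a syringyl line at 153 ppm, guaiacyl lines at 148.5 and 146.5 ppm, and any overlapping neighbors. Tune it on one ordinary candidate, then hold centers, widths and shapes constant while the amplitudes adjust to each tree. Score each as its syringyl area divided by both guaiacyl areas together. These scores usually fall within roughly 0.3 of HSQC, so treat those near 2.0 as borderline.

Not every lab sees the same behavior, so score a few low, medium and high trees by both routes first. Matching scores let you use either. If they differ, spend your HSQC runs on those trees and shortlist with the closer route. If both miss badly, set the cutoff aside and advance the clearly high group.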